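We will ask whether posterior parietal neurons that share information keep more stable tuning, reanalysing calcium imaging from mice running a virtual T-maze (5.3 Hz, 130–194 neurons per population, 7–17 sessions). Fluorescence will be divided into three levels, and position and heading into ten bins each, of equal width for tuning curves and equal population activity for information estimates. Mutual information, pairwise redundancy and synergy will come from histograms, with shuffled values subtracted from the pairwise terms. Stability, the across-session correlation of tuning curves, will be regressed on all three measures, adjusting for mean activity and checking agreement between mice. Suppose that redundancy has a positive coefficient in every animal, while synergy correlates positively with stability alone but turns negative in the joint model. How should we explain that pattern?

A simple correlation between synergy and stability includes everything that varies along with synergy. Its coefficient in the joint model instead compares neurons with the same mutual information, redundancy and mean activity. Well-tuned neurons tend to score higher on all three information measures, so synergy can inherit a positive correlation from its companions even when its conditional association is negative.

Could the coarse bins create this pattern? Ten bins blur fine tuning, and three fluorescence levels discard some information, so the absolute values will depend on those choices. To produce these signs, however, the error would have to favour redundancy over synergy specifically in stable cells. All neurons are binned by the same rules, shuffle subtraction removes much of the pairwise sampling bias, and mean activity is in the model. Parietal tuning is also generally broad enough for ten bins to capture its main shape. Binning is therefore an unlikely explanation, and we will keep it as planned.

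We will read the pattern as evidence that neurons sharing more information with the population keep more stable tuning, with agreement across mice showing that no single animal drives the result. Synergy looks favourable alone because it accompanies redundancy and overall information. Among otherwise comparable neurons, the more synergistic ones are less stable. We will report both the simple and adjusted estimates, describing redundancy as a predictor of stability without claiming that it causes it.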